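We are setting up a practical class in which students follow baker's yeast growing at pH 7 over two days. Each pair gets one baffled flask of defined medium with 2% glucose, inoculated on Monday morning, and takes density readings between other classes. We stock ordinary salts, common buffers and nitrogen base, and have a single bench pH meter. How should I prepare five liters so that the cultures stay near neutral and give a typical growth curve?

Growth on ammonium acidifies a yeast culture, whereas growth on urea makes it slightly more alkaline. Offer both and much of the drift disappears, without the slow growth that urea by itself can bring. You can then buffer very lightly, which is essential at pH 7: as little as about 35 mM citrate-phosphate would leave your students watching a long lag.

Your five liters need 12.5 g each of ammonium sulfate and urea, 100 g glucose, any supplements the strain requires, and 8.5 g yeast nitrogen base with no amino acids or ammonium sulfate. Before making up to volume, add 82.5 mL of 1 M disodium phosphate and 9 mL of 1 M citric acid. Correct to 7.0 using those solutions. Filter-sterilize the batch, as heating degrades urea.

Tell the class that finishing around 6.5–6.7 is normal. Little is known about other strains and vessels, so do a practice run with an unbuffered control, recording growth and early, middle and final pH. If the buffered flask starts late, use less buffer.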